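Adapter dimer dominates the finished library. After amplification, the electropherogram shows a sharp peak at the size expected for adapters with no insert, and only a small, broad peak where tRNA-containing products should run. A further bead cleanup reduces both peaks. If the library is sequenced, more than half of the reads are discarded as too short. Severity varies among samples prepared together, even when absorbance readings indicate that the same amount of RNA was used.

The likeliest cause is too little usable RNA for the amount of adapter, which leaves adapters to react with each other. Absorbance also counts rRNA, DNA, free nucleotides and phenol, so equal readings can hide very different tRNA inputs.

Consider these causes in order:

- The tRNA input is low. Measure RNA by Qubit and check the tRNA fraction on a denaturing gel or small RNA chip. Use more, enrich for RNA below 200 nt, or re-extract if your column discards small RNA. For scarce samples, try two- to fourfold less adapter.
- Carryover is inhibiting the enzymes. Phenol, guanidine and ethanol vary between extractions, and an A260/230 below about 1.8 is a clue. Reprecipitate and wash twice with 75 to 80% ethanol.
- The RNA ends are blocked. Deacylate at pH 9 and 37 °C for 30 minutes, and use T4 polynucleotide kinase if you want fragments carrying 3′ phosphates.
- Excess PCR is favoring the shorter product. Choose the cycle number by qPCR, stopping before the plateau.

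The quickest check is to run equal nominal amounts of good and bad RNA samples on a gel. A weaker tRNA band in the bad ones points to input. If the bands match, prepare libraries from a clean control RNA, a bad sample and a mixture. Suppression of the control in the mixture indicates inhibitors, while failure of only the sample suggests blocked ends. If the control alone fails, check the adapter dilution and replace suspect reagents.

To rescue existing libraries, run them on a 6 to 8% native polyacrylamide gel and excise products about 60 to 100 bp above the dimer, cutting lower if you want fragments or truncated cDNAs. Beads separate these sizes poorly, so further cleanups mostly cost yield. Pooling indexed libraries of similar quality first reduces losses.

Your remaining reads may be usable if tRNA coverage is adequate, but remake the worst libraries, because purification cannot restore complexity.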